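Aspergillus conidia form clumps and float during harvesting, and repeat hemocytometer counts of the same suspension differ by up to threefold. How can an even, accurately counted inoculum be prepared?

Harvest in sterile saline with 0.05 to 0.1% Tween 20, because the conidia are hydrophobic and need wetting.

- In a biosafety cabinet, cover a 3 to 7 day culture with 5 mL and rub gently with a wetted swab.
- Vortex for 15 to 30 seconds in a capped tube, let aerosols settle, and filter through Miracloth or an 11 µm mesh to remove hyphae and clumps.
- Dilute in the same Tween solution, remixing immediately before every withdrawal.
- Let the loaded chamber settle for a few minutes, then count at least 200 conidia on each side. Separate loadings should agree within about 20%.

If chains persist, vortex with sterile glass beads or bath sonicate for a minute. Check viability by plating about 100 conidia and counting at 24 to 48 hours, before colonies merge.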